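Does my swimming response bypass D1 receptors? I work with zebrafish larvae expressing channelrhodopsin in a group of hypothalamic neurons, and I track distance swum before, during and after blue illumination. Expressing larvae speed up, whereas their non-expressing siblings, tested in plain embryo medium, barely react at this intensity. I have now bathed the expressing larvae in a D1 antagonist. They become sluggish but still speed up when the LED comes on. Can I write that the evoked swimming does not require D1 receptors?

Best answer: Not yet, because you need non-expressing siblings in the antagonist too. A drug can change how an animal reacts to illumination, so larvae that normally ignore your LED might start swimming when it shines. That would make a blocked response look intact, and your dark periods cannot reveal it.

Run both genotypes in vehicle and in drug, matching intensity, previous exposure and the off, on, off schedule. For each larva, subtract baseline distance per minute from illuminated distance per minute. Avoid percentages, which sluggish baselines inflate. Look first at whether the drug alters this change in the siblings, keeping treatments separate.

Then, within each treatment, calculate S, the mean change in expressing larvae minus that in siblings, with a confidence interval. Claim survival only if S is reliably positive under the drug. Test weakening with S(drug) − S(vehicle). If both genotypes speed up and the interval is wide, dependence remains unresolved.

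The evidence for this artefact is narrow and comes from mice, so let your drugged siblings show whether it occurs in fish.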